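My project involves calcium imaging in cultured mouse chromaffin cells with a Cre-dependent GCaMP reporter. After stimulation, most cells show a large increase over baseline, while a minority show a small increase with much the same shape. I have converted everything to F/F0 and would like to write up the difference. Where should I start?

Start by plotting response size against resting brightness, with background removed and settings matched. F/F0 cancels expression only when indicator fluorescence greatly exceeds the cell's autofluorescence. If your small responders are barely visible but normally timed, suspect low expression ahead of different physiology. Report bright and dim cells separately, and do not equate smaller ratios with less calcium entry. This interpretation has only modest support, so test it by staining for GFP. If your driver is TH-Cre, which can be patchy even with Rosa26 reporters, consider Sox10-Cre for more even labeling.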